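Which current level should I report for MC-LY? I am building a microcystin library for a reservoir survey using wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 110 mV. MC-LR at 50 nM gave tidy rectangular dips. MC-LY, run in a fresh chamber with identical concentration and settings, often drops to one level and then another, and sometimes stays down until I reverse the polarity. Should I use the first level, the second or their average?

The telling detail is that you used the same concentration for both congeners. Although 50 nM suits MC-LR, it can be too much for MC-LY, which aerolysin captures efficiently and retains a long time. Overloading changes the event shape, so I would trust neither level, nor their average. Repeat MC-LY at 25 nM or less and 160 mV, diluting further until the dips are flat and clear unaided. Rerun MC-LR at 160 mV so the entries are comparable. Whether the steps reflect aromatic sticking or a second molecule entering remains unsettled.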